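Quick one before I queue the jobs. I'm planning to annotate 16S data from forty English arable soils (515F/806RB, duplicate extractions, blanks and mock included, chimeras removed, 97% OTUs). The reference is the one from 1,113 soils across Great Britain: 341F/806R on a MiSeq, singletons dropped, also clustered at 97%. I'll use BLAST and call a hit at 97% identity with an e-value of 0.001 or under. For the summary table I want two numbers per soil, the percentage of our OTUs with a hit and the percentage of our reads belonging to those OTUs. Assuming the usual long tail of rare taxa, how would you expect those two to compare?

Your V4 amplicon sits inside their V3–V4 region, so the different primers still allow essentially full-length alignments, and a survey that size should cover English arable soils well. The abundant OTUs tend to be widespread, so nearly all of them should find a match. Misses will fall mostly in the rare tail, among patchy taxa, those dropped as singletons and leftover sequencing errors. Each of those counts as a whole OTU in your first number but contributes only a few reads to the second.

I'd expect the percentage of reads to be clearly higher than the percentage of OTUs in essentially every soil, with reads at a rough guess above 90%.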